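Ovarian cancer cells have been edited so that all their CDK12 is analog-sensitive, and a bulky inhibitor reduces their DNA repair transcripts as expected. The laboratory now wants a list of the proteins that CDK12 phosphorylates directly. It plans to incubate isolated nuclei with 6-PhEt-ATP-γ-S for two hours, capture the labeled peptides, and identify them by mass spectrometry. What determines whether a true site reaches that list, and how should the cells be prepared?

Express extra tagged analog-sensitive CDK12 in the edited cells, confirming its abundance by immunoblot and its association with cyclin K by immunoprecipitation. The reason follows from how label accumulates.

1. Let a site have N copies, of which a fraction f is unphosphorylated. With active kinase concentration E, rate constant k and time t, a simple model gives L = Nf(1 − exp(−kEt)) labeled copies.
2. When labeling is sparse, L ≈ NfkEt. The site is identified only if L exceeds the detection limit.
3. Inhibition depends on the fraction of kinase blocked. It can therefore be complete while L remains undetectable, even for genuine substrates.
4. Whether E or f is small, raising E increases L until vacant sites run out. Only cyclin-bound kinase contributes to E, which explains the binding check.

The model cannot predict the gain, and practical evidence is sparse. Look for increased specific signal on a thiophosphate ester blot and for peptides from polymerase II's noncanonical repeats. Raising E also favors nonphysiological sites, so compare hits with inhibitor phosphoproteomics at endogenous expression. If the edited line alone labels strongly and reveals known substrates, E is already sufficient.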